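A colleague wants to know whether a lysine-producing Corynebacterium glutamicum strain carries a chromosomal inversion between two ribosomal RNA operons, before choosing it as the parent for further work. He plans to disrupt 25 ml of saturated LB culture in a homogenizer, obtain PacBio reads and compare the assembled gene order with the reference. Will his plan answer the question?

He should replace homogenization with chemical lysis, because shearing can destroy molecules that span those operons. Zymolyase with detergents supports single-scaffold assembly in isolate BRC-JBEI 1.1.2, although the species lacks yeast glucan. His pellet needs 2 ml of 250 mM NaCl, 5 mM DTT, 2 mM EDTA, 1 mg/ml RNase A and 2% each of SDS, Tween-80 and Triton X-100, plus 30 units of Zymolyase 100T. Incubation (50°C for 30 minutes, 37°C for 3 hours) precedes phenol-chloroform extraction and isopropanol precipitation. He should pilot his strain's fragment size, then call the inversion from spanning reads.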